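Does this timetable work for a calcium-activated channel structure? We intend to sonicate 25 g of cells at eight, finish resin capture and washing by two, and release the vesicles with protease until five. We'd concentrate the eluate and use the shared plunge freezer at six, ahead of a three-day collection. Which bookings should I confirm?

**Best answer:** Hold off on the six o'clock slot. Between release and freezing you only reduce the volume, which leaves sizeable impurities with the product. In imaging, these probably raise the noise even if you can't pick them out. Leftover proteins, protease and fragments could thus leave you with three days of channel images that won't align.

Make room for a sizing column. Thorough resin washing doesn't guarantee usable vesicles, and taking the void peak can greatly improve their contrast and spread, at least for the one channel on which this advice rests. Reserve a cold Superose 6 Increase 10/300 and equilibrate it in elution buffer during cleavage. Inject 0.5 ml of briefly spun concentrate, collect the void at roughly 8.5–9 ml, and reduce it to 30 µl. Move the freezer booking back a couple of hours so that you can plunge as soon as that's done.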